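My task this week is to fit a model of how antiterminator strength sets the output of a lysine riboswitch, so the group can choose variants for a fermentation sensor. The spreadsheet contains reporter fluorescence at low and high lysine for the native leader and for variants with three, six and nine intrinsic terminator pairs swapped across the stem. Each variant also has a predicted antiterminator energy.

The easy fit would give every variant the same termination efficiency. I can't assume that. Swaps retain pairing, GC content and the U-tract, yet four near the loop can already make a terminator leaky. My model would misread that extra light as antitermination and recommend the wrong sensors.

Before fitting, I need the missing single-pair steps, accumulated separately from either end of the shared region. Above all, I need every terminator, including the native one, measured without the aptamer or the antiterminator's upstream strand. From that fluorescence, F, I'll calculate readthrough as (F − B)/(C − B), with B for cell background and C for a matched construct without a terminator.

Only variants near native readthrough, given replicate spread and the lysine response, will enter the fit. Four is too weakly established to use as a cutoff. I'll check that the smallest locked-off variants from both directions tell the same story, and flag always-bright variants with healthy terminators as possible misfolds. If nothing usable remains, I'll request upstream-strand changes that spare the aptamer.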